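A preparative step often removes more than intended, and whatever is held most weakly goes first.

Detergent lets antibodies into fixed leaf cells, but the actin-organising complex ARP2/3 can wash out, probably because ordinary fixatives anchor it poorly. Unless it is crosslinked beforehand, it can look scarce in cells that contained plenty.

Likewise, EDTA is used to remove part of ATP synthase from cyanobacterial membranes, speeding photosynthetic electron flow. It also detaches their light-collecting antennae, so in dim light the gain is understated until antennae are added back.

Exercise.

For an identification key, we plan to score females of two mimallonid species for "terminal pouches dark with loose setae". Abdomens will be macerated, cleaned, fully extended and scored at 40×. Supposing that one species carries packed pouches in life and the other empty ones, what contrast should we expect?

Solution. This character also depends on something unanchored surviving preparation. Extension corresponds to the detergent or EDTA, though it acts mechanically, and the setae to the lost proteins. Extension can expel most of them, at an unknown frequency, so both species may score as empty.

Nothing can be added back to recover the original fullness, so record it first. Photograph both faces of the retracted terminalia before brushing or flushing, extend slowly, save each side's contents, and photograph again. Compare the setae with the male's deciduous ones, since they apparently come from him, and describe pouch anatomy separately from contents in the key.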